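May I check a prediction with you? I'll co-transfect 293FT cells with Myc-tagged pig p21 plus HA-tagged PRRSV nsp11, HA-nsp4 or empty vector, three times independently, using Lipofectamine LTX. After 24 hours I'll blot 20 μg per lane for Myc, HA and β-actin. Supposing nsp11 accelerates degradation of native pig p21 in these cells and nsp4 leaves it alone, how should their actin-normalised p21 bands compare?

Your blot reports the balance between synthesis and degradation of tagged p21, so the prediction depends on whether the tagged protein behaves like the native one and whether the lanes make it at similar rates.

The tag is present in every lane, so any general effect on expression or half-life should largely cancel. It would not cancel if it specifically blocked the route that nsp11 uses. That is conceivable, because p21's termini influence its turnover and bulky tags can stabilise it. However, a single Myc epitope is small, and it would have to remove most of the nsp11 effect to erase the difference. Tagged p21 generally remains subject to proteasomal degradation, and nothing here suggests otherwise. The tag is also unlikely to create a sensitivity to nsp4.

Synthesis is less certain to cancel. Actin corrects for loading, but it is long-lived and comes from untransfected cells too, so it says little about plasmid output. Expressing a second protein can lower that output modestly relative to empty vector, which makes nsp4 a useful comparator. In addition, nsp11 is an endoribonuclease and could reduce expression from a co-transfected plasmid. That might appreciably deepen the drop, but it acts in the same direction as faster degradation and would not reverse your prediction.

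Under your supposition, expect a clearly weaker actin-normalised Myc-p21 band with nsp11, while the nsp4 band stays close to empty vector, provided the HA blot confirms that both are expressed. Because p21 turns over quickly, 24 hours is ample for the difference to appear. The size of the drop will not directly give you the change in degradation rate, for which you would need a cycloheximide chase.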